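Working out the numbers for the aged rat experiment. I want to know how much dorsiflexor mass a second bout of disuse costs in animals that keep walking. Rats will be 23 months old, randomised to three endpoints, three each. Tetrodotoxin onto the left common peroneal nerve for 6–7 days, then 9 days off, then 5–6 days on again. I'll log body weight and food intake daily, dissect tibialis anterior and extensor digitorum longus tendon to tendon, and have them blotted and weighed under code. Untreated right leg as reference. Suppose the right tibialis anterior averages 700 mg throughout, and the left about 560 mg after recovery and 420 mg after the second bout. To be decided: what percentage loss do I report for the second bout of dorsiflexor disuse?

I first ask what else the tetrodotoxin could reach. Spread to the tibial nerve would silence the calf and unload the limb more generally. That would need substantial leakage from a local infusion, and should show as lost push-off beyond the expected foot drop. With walking preserved, I think it unlikely to matter, especially as tibialis anterior is already silenced. Systemic effects should show in food intake, body weight or the right muscle, which holds at 700 mg.

The tubing and vehicle could irritate tissue, and blotting could remove variable amounts of water. But delivery is at the nerve, and coded, consistent blotting should shift weights by roughly a few percent, far short of the 140 mg difference.

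That leaves the baseline. The left muscle enters the second bout at about 560 mg, already 20% below the right, so comparing 420 with 700 includes the deficit left over from the first bout.

I would report about 25% loss of tibialis anterior mass during the second bout, calculated as (560 − 420)/560 from the recovery and second-bout groups. I would give 40% separately as the cumulative deficit against the right leg, and calculate extensor digitorum longus the same way from its own weights.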